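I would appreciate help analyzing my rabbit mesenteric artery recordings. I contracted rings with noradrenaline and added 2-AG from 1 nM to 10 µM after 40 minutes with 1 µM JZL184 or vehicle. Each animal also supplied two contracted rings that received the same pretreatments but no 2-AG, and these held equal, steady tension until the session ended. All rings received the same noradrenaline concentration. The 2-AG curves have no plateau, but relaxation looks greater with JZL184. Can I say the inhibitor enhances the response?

Yes, provided the usual paired analysis supports what you see. Apparent enhancement becomes suspect when a lipase inhibitor relaxes the vessel by itself, as JZL184 reportedly can above 300 nM in phenylephrine-contracted rat mesenteric arteries. Your rings given 1 µM without 2-AG contracted like the vehicle rings and stayed contracted throughout. That explanation is therefore excluded in your preparation, and you have no reason to repeat the work at a lower concentration.

Convert each reading to percentage relaxation using 100 × (contracted tension − current tension)/(contracted tension − baseline tension). Plot this against log concentration and calculate the area under each curve over the same range. Leave out pEC50, which is unreliable without a plateau. Subtract the vehicle area from the JZL184 area for each rabbit, then report the mean difference with its confidence interval, counting animals as the replicates.

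A clearly positive difference means that JZL184 enhances relaxation to 2-AG, consistent with monoacylglycerol lipase limiting the response. Show the steady traces alongside the curves, and include such rings again if you change vessel or constrictor.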